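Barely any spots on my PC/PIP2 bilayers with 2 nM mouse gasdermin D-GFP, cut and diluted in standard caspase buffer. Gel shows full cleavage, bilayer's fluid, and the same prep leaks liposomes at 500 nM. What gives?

My best bet is the reductant in your caspase buffer, often 10 mM DTT. At 2 nM gasdermin, even 1 mM DTT, TCEP or mercaptoethanol can suppress stable membrane binding, possibly by disturbing cysteines involved in anchoring and assembly. Your leakage test uses 250 times more protein, which could hide that. The effect varies between labs, so check it with your prep.

In order, I'd address these:

1. The buffer is interfering. Dilute into 20 mM HEPES pH 7.4 and 150 mM NaCl without reductant. Calculate carryover from both protein and caspase, and cleave without reductant if the gel still shows full cutting. The usual 0.1% CHAPS can also partition into a bilayer without stopping it being fluid, and your leakage assay may have diluted it away.

2. The protein is too dilute or lost before it binds, since the sticky N-terminal fragment is easily lost to plastic. Try 2, 10, 50 and 200 nM, diluting immediately before use in low-binding tubes with 0.1 mg/mL fatty-acid-free BSA. Better still, cleave in the chamber so the fragment appears beside the membrane.

3. The PIP2 isn't available. Fluidity doesn't tell you it's there, and it incorporates poorly from pure chloroform and clusters with calcium. Dry it from chloroform/methanol with a little water, rinse with EDTA after fusion, and use bilayers promptly. A labelled PLCδ PH domain checks accessibility, or you can substitute 10 to 20% cardiolipin.

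The quickest test is to count spots at 2 and 100 nM in caspase buffer, plain buffer and plain buffer with 1 mM DTT, on bilayers made from the lipid batch that leaked. Rescue in plain buffer points to the caspase buffer, and losing it with DTT implicates the reductant. Rescue only at 100 nM points to concentration. If all six are empty, suspect the bilayer. Image before and after washing to catch weak binding. Also put about 50 pM protein on bare glass to confirm that you can see single GFPs, and focus on a neighbouring field to avoid bleaching them.

If the bilayers stay empty, the glass support may be hindering insertion. Incubate 5 to 50 nM cleaved protein with liposomes for an hour without reductant, then burst those on clean glass. If that gives crowded fields, mix in protein-free liposomes at deposition.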